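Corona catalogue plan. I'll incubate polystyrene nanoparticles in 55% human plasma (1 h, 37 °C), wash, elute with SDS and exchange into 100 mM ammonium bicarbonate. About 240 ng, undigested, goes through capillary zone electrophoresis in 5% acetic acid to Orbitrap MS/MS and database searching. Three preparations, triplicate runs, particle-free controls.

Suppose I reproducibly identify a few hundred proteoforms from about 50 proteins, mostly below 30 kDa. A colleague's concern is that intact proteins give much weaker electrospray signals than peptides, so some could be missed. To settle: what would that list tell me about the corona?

Weaker signals would matter less if all proteins suffered equally, but the penalty rises steeply with mass. Larger proteins spread their ions over more charge states and isotope peaks, are harder to resolve in the Orbitrap and fragment less informatively. Heterogeneous glycosylation divides the signal further, and some large proteins will be lost when SDS is removed.

That bias matters in plasma. Plausible major corona components include albumin at 66 kDa, IgG at 150 kDa, complement C3 at about 185 kDa, fibrinogen at 340 kDa and apolipoprotein B-100 at over 500 kDa. Any could be abundant on the particles yet go unidentified in a 240 ng intact mixture. A list mostly below 30 kDa is what this method would return even if large proteins dominated. Replicates share the bias, and particle-free controls reveal background without revealing omissions.

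My colleague is therefore right. I'll run some of each eluate on SDS-PAGE to see the mass distribution and digest another portion for bottom-up identification.

The list would be a reproducible catalogue of the small, readily detected proteoforms in the washed corona, including their truncations and modifications, provided they exceed the particle-free controls. It would not establish the corona's full composition, which proteins dominate it, or that polystyrene prefers small proteins.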